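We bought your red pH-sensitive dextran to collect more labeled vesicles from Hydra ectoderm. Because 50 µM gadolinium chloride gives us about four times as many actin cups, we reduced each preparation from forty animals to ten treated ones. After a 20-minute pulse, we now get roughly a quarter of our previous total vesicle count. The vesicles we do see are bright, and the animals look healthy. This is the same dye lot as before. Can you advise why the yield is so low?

A quarter of the animals giving a quarter of the vesicles means your yield per animal is essentially unchanged. In intact Hydra, 50 µM gadolinium increases cups with little or no gain in labeled vesicles after a 20-minute pulse. The reason is uncertain, but cups that linger or fail to close would raise the count without adding vesicles. Bright vesicles from the same lot argue against a dye problem.

I'd return to forty animals, and reduce that only if vesicle counts show a gain. To see whether gadolinium helps at all, compare treated and untreated groups side by side, counting vesicles per animal before and after preparation. That also reveals any losses from handling smaller samples.

Because the dye brightens with acidification, include a 20 to 30 minute chase without dye or gadolinium, or check for hidden vesicles with a pH-insensitive dextran. If the chase lifts the treated count above the control, closure or acidification was probably delayed, so keep it. Otherwise, drop the gadolinium.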